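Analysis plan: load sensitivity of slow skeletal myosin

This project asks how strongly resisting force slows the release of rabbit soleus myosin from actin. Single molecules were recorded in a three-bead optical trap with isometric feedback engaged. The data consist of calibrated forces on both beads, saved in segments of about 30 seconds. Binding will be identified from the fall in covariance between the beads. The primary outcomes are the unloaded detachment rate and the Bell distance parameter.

A conventional analysis would end an event whenever covariance regained its unbound level. We will treat those endings as provisional, because feedback recordings can contain covariance rises of a few milliseconds during continued binding. Counting them would inflate slow rates proportionally most, understate the distance parameter, and bias forces toward zero through subtraction of loaded baselines. A minimum duration cannot restore a divided attachment, so the following order is fixed.

Detection. We will select the shortest covariance window W that resolves the two states, expected to be 8–15 ms, and fit two Gaussians per segment. Candidates must travel from the unbound mean to the bound mean and back. Boundaries will be placed at the threshold of least overlap.

Rejoining. Consecutive candidates will be combined only when their gap is under 2W and force on the motor bead, whose trap is steered, fails to regain baseline within it. The force requirement protects true quick rebindings. Long unbound periods nearby will supply the baseline mean and noise tolerance.

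Exclusion. Events still shorter than 2W will then be removed.

Force. Each event's motor-bead force will be averaged, omitting 2 ms at either end. We will subtract a baseline taken 4 ms after final detachment, once we have verified that relaxation is complete by then.

Fitting. Durations t will be fitted by maximum likelihood to k exp[−k(t − 2W)], with k = k₀ exp(−Fd/kBT). Here F is resisting force, d is the distance parameter, k₀ is the unloaded rate, and kBT is thermal energy.

Validation. The evidence for rejoining comes from cardiac myosin, and neither the frequency nor the cause of the rises is established. We will report the proportion combined, view force across every removed gap, and repeat the fits without rejoining and with alternative gap limits. Events near zero force will be flagged as ambiguous, as will gaps too brief for our feedback to unload.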